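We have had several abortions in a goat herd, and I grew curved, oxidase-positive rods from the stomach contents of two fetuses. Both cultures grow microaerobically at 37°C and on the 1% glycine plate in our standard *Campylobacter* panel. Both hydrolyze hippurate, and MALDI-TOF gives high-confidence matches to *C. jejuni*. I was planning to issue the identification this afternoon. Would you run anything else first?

Go ahead and report *C. jejuni*. Growth on 1% glycine causes trouble when it is used to divide *C. fetus* into subspecies. There, *venerealis* can tolerate 1.1%, so naming subsp. *fetus* takes a concentration series showing growth above that level.

Your cultures belong to a different species, as the mass spectra and hippurate reactions agree. Growth on that plate is normal for *C. jejuni*, and additional glycine levels would contribute nothing. Send the result to the attending veterinarian today, with your usual advice on handling aborted material, since this organism also infects people.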